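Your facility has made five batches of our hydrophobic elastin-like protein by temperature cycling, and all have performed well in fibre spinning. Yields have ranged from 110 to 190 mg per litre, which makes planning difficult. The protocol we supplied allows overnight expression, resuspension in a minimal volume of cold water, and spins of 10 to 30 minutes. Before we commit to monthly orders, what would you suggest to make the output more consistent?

We would first tighten the cold resuspension and spin. With a hydrophobic ELP, a minimal volume lowers the transition temperature and can leave undissolved product to be discarded in the cold spin. If yours starts aggregating near 4°C, longer spins can also pellet more of it, even from a clear solution. Expression may also vary, so we suggest fixing these conditions together:

- Resuspend in a set volume, initially 20 mL of ice-cold water per litre of culture, and mix for at least two hours, until no gel remains.
- Compare cold spins of 2, 5, 10 and 30 minutes on a gel, and adopt the shortest that clears contaminants.
- Keep warm spins at 20 minutes and the same salt concentration. Use a fixed g-force for all spins, with the rotor already at temperature.
- Wash the first cold pellet once with cold water and pool the extracts.
- Start from fresh transformants, and fix the medium, flask fill, temperature, any induction density and harvest time to match the best batch.

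For the next three batches, we would record wet cell mass and run the lysate and discarded fractions on a gel. Low cell mass or a weak lysate band would point to the culture. Product in cold pellets would call for more water, longer mixing or a shorter spin, and product in warm supernatants for more salt.

Until then, plan on 110 mg per litre and hold the surplus as freeze-dried reserve. Since all five batches spun well, we would keep the number of cycles unchanged and ask you to test the first revised batch before committing.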